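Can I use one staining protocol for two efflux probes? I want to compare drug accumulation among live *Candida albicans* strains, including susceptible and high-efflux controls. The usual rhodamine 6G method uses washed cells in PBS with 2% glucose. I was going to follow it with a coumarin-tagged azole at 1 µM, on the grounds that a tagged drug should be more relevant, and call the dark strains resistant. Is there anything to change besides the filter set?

Change the medium. In PBS, with or without glucose, that dose of azole leaves even susceptible cells dark, so you would call them resistant. In YPAD, susceptible cells label and high-efflux cells stay dark. Rhodamine 6G behaves the opposite way, separating the pair in glucose buffer and labeling neither in YPAD. Whether the azole needs cells that are actively making ergosterol or is simply more available in broth, you would load it the same way.

Dilute overnight cultures 1:50 in YPAD and shake for two hours at 30 °C. Add 1 µM probe directly, give every strain two hours, then wash and mount in PBS. Only interpret a dark strain if susceptible *C. albicans* labels in the same run. Get your resistance calls from minimum inhibitory concentrations, because brightness does not follow them across strains.

If you switch probe, dose, strain or species, first try a susceptible and high-efflux pair in PBS, PBS with glucose, and YPAD. For this comparison, use two protocols, with rhodamine in glucose buffer and the azole in YPAD.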